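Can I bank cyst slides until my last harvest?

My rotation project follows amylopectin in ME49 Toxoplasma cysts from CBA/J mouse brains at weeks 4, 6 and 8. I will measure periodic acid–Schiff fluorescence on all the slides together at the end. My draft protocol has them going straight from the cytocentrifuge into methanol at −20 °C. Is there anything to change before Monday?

Your readings arise when Schiff reagent binds oxidized amylopectin and fluoresces, and their brightness also depends on how the cysts were preserved. Methanol fixation and storage lower it, so the time course would keep its general shape while understating the stores. Alcohol helps retain soluble glycogen, but these granules are insoluble anyway.

Switch to 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, and bank every harvest in PBS at 4 °C. The evidence is qualitative and storage limits are unknown, so test one preparation after both a short and a four-week wait.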